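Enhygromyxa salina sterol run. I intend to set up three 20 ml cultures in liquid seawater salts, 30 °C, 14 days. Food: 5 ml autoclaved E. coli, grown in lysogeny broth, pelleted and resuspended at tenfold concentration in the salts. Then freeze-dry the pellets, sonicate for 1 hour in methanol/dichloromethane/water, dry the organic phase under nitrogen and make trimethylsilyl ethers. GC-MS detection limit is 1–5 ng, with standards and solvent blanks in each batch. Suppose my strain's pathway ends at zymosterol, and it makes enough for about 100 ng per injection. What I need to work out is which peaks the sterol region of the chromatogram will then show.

The main thing to weigh against your 100 ng is sterol arriving with the food. E. coli makes none, and the salts supply none. Yeast extract and tryptone are water-soluble preparations containing only traces, and pelleting removes most of the broth. Roughly 0.2 ml of carryover holds 3 mg of those ingredients, which at an assumed 1–10 ppm sterol gives 3–30 ng per culture. Injecting a few percent of the extract puts that around or below your detection limit. Even if the cells scavenged somewhat more from the broth, it would be unlikely to rival your product.

Fingerprints can add cholesterol and squalene, but clean handling should keep these small. Blanks taken through the extraction will reveal them, and one food-only extract would cover the broth.

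You should therefore see one dominant sterol peak, zymosterol trimethylsilyl ether, at 20–100 times the detection limit, with a molecular ion at m/z 456 and fragments at 441, 366 and 351. Precursors could appear if they reach a few percent of that amount: lanosterol at m/z 498, and 4,4-dimethyl and 4-methyl zymosterol at 484 and 470. I would expect no appreciable cholesterol (458) or ergosterol (468). Confirm zymosterol by retention time against its standard, since desmosterol has the same mass.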